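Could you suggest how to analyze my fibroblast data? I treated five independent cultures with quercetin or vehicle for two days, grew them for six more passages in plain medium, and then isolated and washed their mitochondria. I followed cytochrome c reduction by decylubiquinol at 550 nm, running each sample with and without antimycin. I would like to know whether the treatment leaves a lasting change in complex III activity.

A hasty result can mistake rising background for inhibition when a redox-active compound is in the cuvette. The rate with antimycin climbs, the total holds, and their difference shrinks. Your quercetin, however, was withdrawn six passages before isolation, so it is no longer there to react with the substrates.

Go ahead with the usual calculation. Subtract each sample's initial rate with antimycin from its rate without, and normalize to protein. Then report the mean difference between treated samples and their paired controls, with a confidence interval across the five cultures.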